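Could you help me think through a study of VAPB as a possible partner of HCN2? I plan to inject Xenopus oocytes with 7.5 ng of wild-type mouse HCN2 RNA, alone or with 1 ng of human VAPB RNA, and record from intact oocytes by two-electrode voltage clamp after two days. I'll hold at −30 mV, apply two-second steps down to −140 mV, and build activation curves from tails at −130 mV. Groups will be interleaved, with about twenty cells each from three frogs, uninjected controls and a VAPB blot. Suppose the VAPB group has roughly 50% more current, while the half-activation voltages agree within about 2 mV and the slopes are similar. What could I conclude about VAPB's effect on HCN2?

The amplitude and the activation curve tell you different things. At −140 mV, HCN2 in intact oocytes is close to fully activated, so a 2 mV shift could not produce 50% more current. Both groups receive the same amount of HCN2 RNA, interleaving protects against drift in expression, and the uninjected cells define the endogenous background. With the increase present across your three frogs, it is reasonable to attribute it to VAPB.

One might wonder whether the oocyte's cyclic AMP, which already shifts HCN2 activation positively, could conceal a gating effect. Both groups share that background, however, and cyclic AMP does not lock the activation curve in place. A separate effect on voltage sensing should still move it, as should appreciable antagonism of cyclic AMP. Masking would require something more specific, such as VAPB mimicking an already saturated cyclic AMP effect. Nothing here points to that, and it would alter neither the current increase nor your description of gating in intact cells.

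You could conclude that VAPB increases functional HCN2 current by about half, without appreciably changing its voltage dependence under these recording conditions. More channels at the plasma membrane is the likeliest explanation, although macroscopic currents cannot separate channel number from unitary conductance or maximal open probability, or establish direct binding. VAPB would be a positive regulator of HCN2 current, with surface expression the natural next measurement.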